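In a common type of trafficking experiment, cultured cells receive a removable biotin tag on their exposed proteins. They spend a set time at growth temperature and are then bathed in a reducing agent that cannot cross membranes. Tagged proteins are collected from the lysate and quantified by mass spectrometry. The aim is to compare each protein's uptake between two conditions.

Let S be a peptide's signal from the whole labeled surface pool, f the fraction taken in, and r the fraction of external tags escaping reduction. The warmed sample yields W = Sf + Sr(1 − f). A never-warmed, stripped sample yields C = Sr. A plain ratio of W values therefore mixes uptake with protein that stayed outside.

Subtraction gives W − C = Sf(1 − r), which approximates Sf. However, when C approaches W, this difference is easily lost in noise. Measure uptake and residual in your own cells first, since r can differ more than tenfold between laboratories.

Where C is appreciable, lower it physically. Incubate stripped, quenched, intact cells in the cold with 25–50 µg/mL free streptavidin for 30 minutes. It occupies only external tags. Remove the excess by extensive washing before lysis exposes the internal ones. Treat the control identically and compute W − C for each peptide. Measure S in both conditions as well, because greater abundance mimics faster uptake.

The benefit is not established in every system. Test whether blocking reduces C to the unlabeled baseline while leaving intracellular staining unchanged.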